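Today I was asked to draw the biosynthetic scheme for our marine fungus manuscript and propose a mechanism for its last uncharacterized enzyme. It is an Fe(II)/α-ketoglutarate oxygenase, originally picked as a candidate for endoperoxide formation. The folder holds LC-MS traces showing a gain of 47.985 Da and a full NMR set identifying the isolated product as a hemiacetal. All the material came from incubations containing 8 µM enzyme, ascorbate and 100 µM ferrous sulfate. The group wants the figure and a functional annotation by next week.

I need this reaction repeated without added iron before I draw any arrows. Protein purified without chelators may carry enough metal to turn over. Our incubations had roughly twelve times as much iron as enzyme, with ascorbate keeping it reduced. Free Fe(II) can open an endoperoxide and trigger rearrangement at constant mass. The hemiacetal assignment could therefore be correct while my annotation would credit the enzyme with chemistry that happened in solution.

I will run unsupplemented and 100 µM iron reactions together, stop both without acid, and overlay the traces for the 47.985 Da gain. If the hemiacetal displaces another peak when iron is present, I will isolate that other compound for NMR and hydrogenolysis. The precedent is slim, so I will also test whether Fe(II) and ascorbate alone convert it into the hemiacetal.

Should the protein be inactive by itself, I can load it with iron and desalt it. If both conditions give the same products, the supplement is acceptable and I can build the scheme from our existing spectra.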